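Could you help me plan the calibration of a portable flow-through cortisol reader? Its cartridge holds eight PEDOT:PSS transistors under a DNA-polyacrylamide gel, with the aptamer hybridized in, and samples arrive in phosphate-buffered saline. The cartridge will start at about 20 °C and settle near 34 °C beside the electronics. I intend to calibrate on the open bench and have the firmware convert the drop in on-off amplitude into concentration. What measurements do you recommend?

Check the direction of the response before writing that conversion. Over your warm-up range, a gel-held cortisol aptamer can go from lowering the amplitude, through giving no signal, to raising it. Your firmware could read a cortisol-rich sample as empty. Just one sequence is known to do all that, though a second also reverses.

Hold the cartridge at about 21, 25 and 35 °C, and at your 20 and 34 °C endpoints. At each, inject a near-saturating dose, comfortably above the solution Kd, and log the signed change. Look for repeatable responses with flat vehicle and nonspecific DNA channels. At any silent temperature, check the free aptamer by titration calorimetry against a dilution blank before blaming lost binding.

If the signal fades or flips, thermostat the cartridge outside the silent range and calibrate there, or find an aptamer that keeps its sign.

Is either fix sure to work? No, neither has been proven as a design strategy. Try the thermostat first, and set the firmware's polarity only once known standards read correctly in the closed reader.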